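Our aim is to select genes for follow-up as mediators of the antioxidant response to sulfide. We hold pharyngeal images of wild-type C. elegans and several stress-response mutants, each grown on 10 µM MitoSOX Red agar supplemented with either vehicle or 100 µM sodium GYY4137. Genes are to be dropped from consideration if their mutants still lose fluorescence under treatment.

Postpone gene selection until the strains have been remeasured with dosing and staining kept apart. GYY4137 can suppress MitoSOX fluorescence directly, darkening every genotype and making true mediators look dispensable. We will pilot dye-free dosing, three M9 washes, and brief staining on plates lacking donor, then select from the new data.

As this interference is not well documented, we will also test worm-free plates and buffer containing xanthine and xanthine oxidase. If (dye with donor − donor alone)/(dye with vehicle − vehicle alone) falls reliably below one, the original images will be declared uninterpretable.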